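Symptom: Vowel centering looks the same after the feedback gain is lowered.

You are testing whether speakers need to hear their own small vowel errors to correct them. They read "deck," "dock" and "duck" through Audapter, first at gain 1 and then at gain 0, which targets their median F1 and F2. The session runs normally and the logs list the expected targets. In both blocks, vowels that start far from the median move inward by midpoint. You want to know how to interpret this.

Probable cause: Speakers may still be hearing deviations. Live shifting relies on imperfect estimates and filters, whose errors are substantial beside natural variability. Be prepared for roughly half the deviation to remain at gain 0. Correct logs and accurate magnification do not rule this out. Treat the block as partly attenuated until the sound itself shows otherwise.

Procedure:

1. Capture the headphone signal along with the microphone, and run an independent offline formant tracker on both. Everything else depends on measuring this output.
2. Average both signals over 40–60% of the vowel and, because you are studying correction, over 5–30%.
3. Convert F1 and F2 using c = 1200 × log2(F / baseline median). Use offline medians from the same speaker, vowel and window.
4. Find D = sqrt(c1² + c2²) for every trial, then R = mean heard D / mean produced D for every speaker.
5. Verify that R is close to 1 at gain 1. Look through the tracks, since offline mistakes and constant offsets can raise R under attenuation.
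6. Select future gains by piloting 0. To halve deviation, move upward only if R is clearly under 0.5. A setting of 0.5 is probably too weak, although intermediate settings remain unverified.
7. Fix an exclusion rule in advance, such as R of 1 or more under attenuation, and report R for the whole sample.
8. Follow production in stages of about 15 trials, because block means can hide growing distance from the median. Drift also adds distance, so assess spread with 95% ellipse areas. Support for increased spread is weak.

Interpretation: State that the reduction you measured did not detectably alter centering. Claim independence from auditory feedback only if heard deviation was negligible from early in the vowel. The estimate of one half comes from mid-vowel measurements of a few vowels on one system, with audibility untested, so rely on your own R. It implies no similar shortfall for large fixed shifts.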